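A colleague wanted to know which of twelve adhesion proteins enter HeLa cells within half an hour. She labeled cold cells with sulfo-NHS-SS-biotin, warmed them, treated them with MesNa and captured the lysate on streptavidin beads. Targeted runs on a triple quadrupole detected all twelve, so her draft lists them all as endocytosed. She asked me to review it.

These peaks arise from anything still biotinylated, including surface molecules that MesNa missed. At 2% uptake, a 2% residual supplies half the signal. She should measure uptake alongside never-warmed, stripped cells. If the remainder matters, she should cover it with free streptavidin on cold, intact cells, then wash thoroughly so that none masks internalized biotin at lysis. She should subtract an identically processed never-warmed control from each peptide and distrust proteins near that background. Results vary between labs, so she must confirm that blocking removes surface signal while sparing internal signal.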